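When you use ChIP for an acetylation mark to follow new histone deposition, the mark can fail to rise even though chromatin is being assembled. This happens with H3K56ac in wild-type budding yeast, at a single HO break repaired by single-strand annealing. Histones return after repair, yet ordinary ChIP shows no rise in H3K56ac per H3. Taking that at face value, you would wrongly conclude that no new H3K56ac arrives there, or that reassembly failed.

The rise is missed because sirtuin deacetylation keeps the mark from building up. With the sirtuin inhibitor nicotinamide, H3K56ac rises near the break but not at an uncut locus. Even then, the signal disappears with time after repair. Histone exchange is one possible explanation for this fading, and incomplete inhibition is another.

To detect the rise, split a culture and run the time course with and without 25 mM nicotinamide. Expect a transient signal, and sample closely from HO induction through repair, since a late endpoint can miss it. Measure H3K56ac and total H3 at 0.6 kb from the break and at an uncut locus such as SMC2. For each locus, calculate (H3K56ac IP/input)/(H3 IP/input) and compare it with that culture's value before cutting.

Follow repair and H3 recovery in both cultures too, since the drug could also contribute to a rise by altering repair or H3 levels at the break. A rise only at the treated break, with similar repair and H3 recovery in both cultures, fits masking by deacetylation. An equal rise at both loci, or shifted repair, points to a broader drug effect. A rise without the drug means you do not need it to see the mark. No rise in either culture is inconclusive until you have confirmed cutting, drug activity and antibody specificity.

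This pattern holds at one HO site in a transcribed region. Don't assume that it carries over to other loci, other repair pathways, multiple or irreparable breaks, a sustained checkpoint, or other organisms. Run the paired cultures there first.

ChIP without an inhibitor is still right for measuring how much H3K56ac is present in unperturbed cells. Total H3 ChIP also needs no inhibitor to track reassembly and detect mutants defective in it.

If your question is whether chromatin reassembles, judge by the loss and recovery of total H3. If it is whether new H3K56ac appears at the break, run the time course with and without 25 mM nicotinamide before accepting a negative result.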